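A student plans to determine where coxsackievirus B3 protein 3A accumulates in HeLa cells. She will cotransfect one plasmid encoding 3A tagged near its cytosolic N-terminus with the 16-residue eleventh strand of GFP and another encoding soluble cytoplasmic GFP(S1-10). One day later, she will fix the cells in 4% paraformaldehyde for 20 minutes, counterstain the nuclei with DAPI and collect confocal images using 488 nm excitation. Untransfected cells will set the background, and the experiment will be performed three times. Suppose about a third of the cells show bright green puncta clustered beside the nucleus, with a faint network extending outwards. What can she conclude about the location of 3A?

Neither GFP fragment is appreciably fluorescent alone, so signal above the untransfected background marks places where the two have assembled on tagged 3A. The tag faces the cytosol, where GFP(S1-10) can reach it, and the assembled fluorophore survives a 20-minute paraformaldehyde fixation. Seeing signal in about a third of the cells is reasonable for a transient transfection that must deliver both plasmids.

Could the soluble fragment be creating the pattern? It is spread through the cytoplasm and has no membrane-targeting sequence, whereas 3A has a hydrophobic anchor near its C-terminus, away from the tag. The distribution should therefore be set by 3A. Bright puncta beside the nucleus are typical of the Golgi region and ER–Golgi intermediate compartment, and a faint outward network is typical of the endoplasmic reticulum. Naming the exact compartments would require marker co-staining.

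She can conclude that tagged 3A, expressed without the rest of the virus, accumulates mainly in juxtanuclear structures consistent with Golgi or ER–Golgi membranes, with a smaller pool probably in the ER.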